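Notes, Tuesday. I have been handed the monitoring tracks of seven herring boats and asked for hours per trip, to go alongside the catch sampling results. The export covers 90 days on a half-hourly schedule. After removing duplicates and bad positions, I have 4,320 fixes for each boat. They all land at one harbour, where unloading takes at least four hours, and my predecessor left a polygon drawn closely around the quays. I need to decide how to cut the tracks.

Ordinarily I would cut at the polygon, whose weakness is that a unit silent throughout a landing makes two trips look like one. That would force me to infer calls from distance, speed and gap length, and then check receipts. But 90 days at 48 fixes a day is 4,320, exactly what each boat has. Nothing is missing, and even the quickest unloading leaves about eight fixes at the quay. So the polygon will do. I will time each exit to the next entry and note the half-hour resolution.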